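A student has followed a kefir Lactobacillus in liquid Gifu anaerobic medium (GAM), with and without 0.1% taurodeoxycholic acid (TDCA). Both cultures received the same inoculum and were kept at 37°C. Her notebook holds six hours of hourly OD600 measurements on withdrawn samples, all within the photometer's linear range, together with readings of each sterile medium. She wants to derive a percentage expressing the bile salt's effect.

The detail that matters is the taurine conjugate. Its glycine counterpart, glycodeoxycholic acid, can gradually solidify GAM at 0.1%, according to sparse evidence, and is lowered to 0.05% for six-hour sampling. TDCA shares that core but, like glycocholate and taurocholate, remains usable at 0.1%. The ordinary derivation therefore applies.

A representative sample reads OD = B + T, where B is the medium's background and T is the culture's added turbidity. Hence T = OD − B, and at each hour:

Relative turbidity (%) = 100 × (treated OD − treated blank) / (control OD − control blank).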